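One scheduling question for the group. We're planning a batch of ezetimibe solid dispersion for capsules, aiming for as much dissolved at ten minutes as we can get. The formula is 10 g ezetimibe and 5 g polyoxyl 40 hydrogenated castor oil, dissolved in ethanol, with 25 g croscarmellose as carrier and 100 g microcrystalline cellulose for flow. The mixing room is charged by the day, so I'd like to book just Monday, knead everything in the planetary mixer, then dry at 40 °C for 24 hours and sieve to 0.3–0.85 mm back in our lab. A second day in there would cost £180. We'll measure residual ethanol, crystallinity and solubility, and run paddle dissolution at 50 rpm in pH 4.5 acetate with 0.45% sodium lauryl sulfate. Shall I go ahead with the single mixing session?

Let's see whether anything we lose in one session is worth £180. Drying is unlikely to decide it, because a shallow tray should shed its ethanol in 24 hours at 40 °C, and we're measuring the residue. Nor should we expect stubborn granules, since cellulose binds weakly from ethanol and croscarmellose makes up about 18% of our 140 g, far above usual disintegrant levels.

Where the drug ends up matters more, because it deposits wherever the solution dries. We intend 10 g of ezetimibe and 5 g of surfactant to sit on 25 g of croscarmellose. If we knead everything together, the microcrystalline cellulose supplies 100 of the 125 g of powder, so with equal uptake per gram it receives 80% of the solution. Croscarmellose would need four times the uptake per gram to capture even half. It might manage that in water, but it swells little in ethanol. Our flow aid would probably become our main carrier.

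Would that hurt? Those proportions ignore the benefit of spreading the drug over more powder, which could give thinner deposits, and the surfactant travels with it either way. Against that, much of the drug would lose direct contact with the rapidly swelling carrier meant to break up and expose those deposits. Slower early release is therefore a risk, and ten minutes is when we would feel it, though results on drying drugs with cellulose differ between labs. Our assays wouldn't settle this from one batch, since we'd have no comparison, and the lauryl sulfate could mask poorer wetting.

Loading the croscarmellose alone has its own difficulty. If we assume about 100 mL of ethanol, that is 4 mL per gram, probably enough to make a slurry whose free liquid could leave drug crystals as it dries. We can manage that through the rate of addition, whereas we can't move drug back off the cellulose afterwards.

I'm fairly confident that one session changes the carrier, though much less sure how far dissolution would shift. With early release as our aim, let's pay for the second day. On Monday we load only the croscarmellose, adding the solution in portions with evaporation between them. We then dry and sieve, and return on Wednesday to blend in the cellulose dry.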